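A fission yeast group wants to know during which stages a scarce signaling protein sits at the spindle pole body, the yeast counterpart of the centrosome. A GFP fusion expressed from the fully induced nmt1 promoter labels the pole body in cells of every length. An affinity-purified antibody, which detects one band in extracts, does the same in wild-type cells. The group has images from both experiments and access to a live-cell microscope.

A spot appears whenever enough label collects at the pole body, whatever carries it there. Let N(t) be native occupancy. The fusion reports roughly N(t) + E(t), where E is binding driven by excess protein. The antibody reports N(t) + X, where X is any cross-reaction with a permanent component. One band does not exclude X, because similarly sized proteins migrate together.

If E and X each exceed the detection threshold, both images stay positive even when N is zero. Agreement therefore cannot establish N. Whether X exists is unproven until null or depleted cells are stained.

To remove both terms, fuse mNeonGreen to the chromosomal gene under its own promoter and verify by PCR. Since signal is molecule number multiplied by brightness, rescue weak signal with a tandem tag. Raising expression would bring E back.

Confirm normal growth and mitotic duration, then film whole cycles with red tubulin, timing appearance and loss against spindle formation and anaphase. A detection threshold remains, and tags can affect targeting, so report dark intervals as "not detectable."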